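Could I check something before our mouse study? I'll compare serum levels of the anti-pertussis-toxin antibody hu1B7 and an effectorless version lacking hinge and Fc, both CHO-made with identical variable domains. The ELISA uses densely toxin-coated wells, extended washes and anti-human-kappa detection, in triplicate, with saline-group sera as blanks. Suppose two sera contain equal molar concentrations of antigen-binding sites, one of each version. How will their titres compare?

At first sight the titres should match. The variable domains are identical, and each binding site comes with one kappa chain, so your detection reagent has equal amounts to see.

But removing the hinge and Fc leaves essentially a Fab, which has only one arm. On densely coated toxin, intact hu1B7 can hold on with both, so when one arm releases, the other keeps it in place to rebind. A Fab that releases is washed away, and your extended washes and the detection incubation give it plenty of time to do so. Could its affinity be high enough to prevent that? It would need a dissociation half-life of several hours, whereas a typical nanomolar Fab lasts roughly minutes to tens of minutes. Triplicates and saline blanks won't correct that loss.

So I expect the effectorless version to give the lower titre despite equal binding sites, by a margin you would have to measure. Read each version against its own purified standard in mouse serum, or weaker retention will look like lower exposure.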